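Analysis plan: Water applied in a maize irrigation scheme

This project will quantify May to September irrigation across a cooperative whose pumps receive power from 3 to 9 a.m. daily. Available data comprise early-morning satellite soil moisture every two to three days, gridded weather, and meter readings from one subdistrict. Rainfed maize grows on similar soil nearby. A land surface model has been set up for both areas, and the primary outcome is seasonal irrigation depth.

**Schedule.** All simulations used for estimation will irrigate only during powered hours, and we will report the spread across plausible schedules within them. Concentrated delivery can maintain higher average model moisture than continuous delivery of the same depth. Because a 0.01 cm³/cm³ discrepancy can displace estimates by 20% or more, continuous forcing could overstate the season by approximately half.

**Preliminary checks.** Support for this effect is inconsistent across laboratories. We will therefore generate noisy synthetic observations from known morning irrigation and retrieve them under both morning and continuous forcing. These runs will also set the window length, starting from 16–24 days. The rainfed area will reveal model–satellite offsets. Observations will not be rescaled to unirrigated climatology.

**Estimation.** Each window will use 100 candidate depths, weighted by exp(−Σ(observed − simulated)²/(2σ²)), where σ denotes the observation error standard deviation. After normalization, weighted mean input minus precipitation will give irrigation. States will be resampled between windows.

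**Validation.** Seasonal bias against the meters will be the main criterion, since weekly correlation can remain very high when totals are badly inflated.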